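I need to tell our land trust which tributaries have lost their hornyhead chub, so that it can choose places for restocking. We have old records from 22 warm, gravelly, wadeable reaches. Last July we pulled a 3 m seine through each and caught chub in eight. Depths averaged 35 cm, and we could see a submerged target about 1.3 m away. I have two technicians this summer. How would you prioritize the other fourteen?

An empty net is weak evidence of absence for a minnow that swims in open water. Snorkelers often detect such fish two to three times as frequently as a short seine does, possibly because fish that dodge a net remain in view. Some of your fourteen reaches may still hold chub, so snorkel them before choosing any for stocking.

Your 1.3 m of visibility is no reason to stay with the net. Cloudiness reduces seine detection as well, and snorkeling can still win at about 1 m. Your depths also suit it, since its detection improves up to around 0.4 m while seining gets no such benefit.

Begin by confirming that your technicians can identify the chub underwater. Remeasure horizontal visibility on each trip, and fall back on capture if it drops below 1 m, the reach is too shallow, or identification needs a specimen.

Survey all 22 reaches at baseflow, because the occupied ones reveal how often you overlook fish. Lay out 100 to 200 m and proceed upstream in good daylight at roughly 2 m per minute, covering every wadeable habitat. Put both technicians in parallel lanes where width requires it, and have them scan the shallowest margins on foot.

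Return at least once that summer, always noting clarity, depth, velocity and temperature. Follow the snorkel pass with seining at several reaches. The advantage is known for only a handful of species, and this checks it for yours.

Next, fit an occupancy model with logit(p) depending on method, clarity, depth, depth squared, velocity and temperature, giving each method its own clarity and depth effects. The probability of overlooking a population on k independent visits is (1 − p)^k. If p were 0.6, three visits would miss about 6%, against 42% if it were 0.25. Repeat the calculation at the lower confidence limit, and add effort where needed.

Shortlist only those reaches where chub remain unseen and their estimated probability of persisting is low.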